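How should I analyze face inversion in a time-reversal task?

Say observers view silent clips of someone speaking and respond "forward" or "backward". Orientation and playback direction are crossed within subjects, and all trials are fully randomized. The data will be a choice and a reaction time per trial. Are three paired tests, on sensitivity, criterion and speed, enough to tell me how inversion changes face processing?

Best answer: They are enough for sensitivity, where upright faces win by about half a d′ unit whether orientations are randomized together or blocked.

The other two need more care. Under full randomization, people lean toward "forward" for upright faces, are roughly neutral for inverted ones, and answer inverted ones a little more slowly. Under blocking, neither difference is evident, though small ones may remain. It hasn't been established whether the arrangement itself, practice or the observers account for this.

Add a condition with one block per orientation, giving half its observers each order. Both conditions should share an observer pool, clips, trial counts and exclusion rules. Balance playback directions within blocks and collect responses at clip offset.

Convert the "forward" rates for forward clips (H) and backward clips (F) using the inverse cumulative normal, z. Then d′ = z(H) − z(F) and c = −[z(H) + z(F)]/2. Test each c against zero to locate the bias.

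Finally, test design by orientation for c and log reaction time. If a gap persists, say interleaving alone doesn't explain it. If it reliably shrinks, call it design-dependent.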